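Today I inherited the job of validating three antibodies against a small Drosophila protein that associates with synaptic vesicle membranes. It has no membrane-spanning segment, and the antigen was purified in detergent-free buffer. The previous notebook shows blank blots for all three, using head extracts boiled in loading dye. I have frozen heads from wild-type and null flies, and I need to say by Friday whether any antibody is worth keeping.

All three failures share a boiling step, which can wipe out the signal even from a small, otherwise soluble membrane-associated protein. That is sparsely documented, but I must check before discarding anything. I'll sonicate both genotypes on ice with protease inhibitors, add reducing Laemmli buffer, and compare equal aliquots on each gel: 10–15 minutes at room temperature against 5 minutes at 95 °C. I'll trust only bands absent from the null. If one emerges without heating, I keep that antibody and change our sample preparation.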